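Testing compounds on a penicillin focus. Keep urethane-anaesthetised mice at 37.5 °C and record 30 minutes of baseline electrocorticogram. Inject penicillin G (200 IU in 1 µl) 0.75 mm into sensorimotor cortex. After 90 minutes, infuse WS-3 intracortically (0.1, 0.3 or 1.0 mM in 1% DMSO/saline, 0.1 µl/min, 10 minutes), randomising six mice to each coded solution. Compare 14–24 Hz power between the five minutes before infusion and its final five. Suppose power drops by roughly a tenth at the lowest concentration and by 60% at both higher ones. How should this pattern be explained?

Let's sit with a neuron beside the injection site. Penicillin blocks its GABA-A receptors, inhibition weakens, and within minutes it joins its neighbours in synchronous discharges. Over the next 90 minutes some penicillin diffuses away, so we should ask whether the focus is simply fading when we measure it. Under urethane, with temperature maintained, such foci generally discharge for hours. Our measurement windows are also centred only ten minutes apart, and any decline should affect all randomised groups alike.

Now another microlitre arrives over ten minutes. Our neuron experiences some pressure, dilution of the remaining penicillin and up to 1% DMSO. Could that quieten it? It could a little, but to explain the result it would have to remove around 60% of the power. A neuron in the 0.1 mM group receives the same volume, solvent and flow at the same time, and power there falls by only a tenth. Unless low-dose WS-3 happens to excite the cortex enough to conceal a large vehicle effect, which we have no reason to expect, solvent, dilution and fading together account for roughly that tenth at most.

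What differs for our neuron is how much WS-3 reaches it. By the final five minutes, half the dose has arrived and the rest is still flowing, so we are measuring during exposure.

We should therefore read this as real, concentration-dependent suppression of the focus's 14–24 Hz activity by WS-3. The effect rises between 0.1 and 0.3 mM and then levels off, consistent with a saturated response or with suppression of all the tissue the infusion reaches. Relative to the lowest concentration, the higher ones leave about 0.4/0.9 of the power, a reduction of roughly 55%. A vehicle-only group would tell us whether 0.1 mM does anything, but the large drop stands without it. The pattern alone does not identify the receptor responsible.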